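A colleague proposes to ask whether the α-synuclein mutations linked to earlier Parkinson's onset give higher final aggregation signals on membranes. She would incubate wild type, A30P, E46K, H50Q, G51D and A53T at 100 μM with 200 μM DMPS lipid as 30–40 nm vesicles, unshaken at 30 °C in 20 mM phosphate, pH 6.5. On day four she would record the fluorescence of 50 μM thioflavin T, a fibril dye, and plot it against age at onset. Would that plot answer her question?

It would not, because the day-four order is not the final one. In this mixture, E46K and G51D are dimmer than wild type at 100 h but about 50 or more times brighter at 400 h. H50Q surges sooner, while A30P stays below wild type. Her correlation would put two very bright variants near the bottom.

She should seal triplicate wells, with and without lipid, and read them every 20 minutes for 400 h, with G51D doubling as the late-rising positive control. A saturated detector mimics a plateau, so she should first try a gain that holds wild type under 1% of the range. She should compare rankings at 40, 100, 200 and 400 h and mark any climbing trace as unfinished.

Late risers need checks of well volume, protein integrity and the presence of fibrils, then a repeat with independently prepared protein. If nothing rises late, she should troubleshoot and rerun. Any claim about fibril quantity also requires measuring the protein left soluble, since variants could bind dye differently.

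"What sets off the surge?" she asks. "Don't I need to know that first?"

The trigger is unknown, and the advice does not rest on it. The rise is continuing aggregation, and day four misses it whatever starts it. She should book seventeen days and make the plot afterward.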